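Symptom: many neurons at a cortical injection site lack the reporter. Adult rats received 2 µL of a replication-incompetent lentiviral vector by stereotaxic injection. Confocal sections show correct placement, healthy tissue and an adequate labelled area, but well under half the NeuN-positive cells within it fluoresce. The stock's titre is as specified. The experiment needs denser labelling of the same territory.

Adult neurons sit in a hyaluronan-rich mesh whose openings can be narrower than a lentiviral particle. Good vector can therefore arrive in the right region yet fail to reach many cell surfaces. Injecting a larger volume leaves that mesh intact and risks labelling neighbouring tissue.

**Remedy:** Under your approved animal protocol, co-inject 4 U of freshly prepared bovine testicular hyaluronidase with the vector, keeping the total volume at 2 µL. Expect a moderate rise in the share of neurons labelled, with little change in spread and many cells still negative. Resist adding more enzyme, because 20 U offers little further benefit and 40 U is toxic.

**Verification:** Support for this use is limited, so pilot it against injections containing an equal vector dose without enzyme. Count reporter-positive cells among NeuN-positive cells in matched regions, measure the labelled area and inspect for damage.

**Cautions:** Hyaluronan affects synaptic function, so check your own readout with and without digestion, and give every experimental group the same treatment. Choose another approach if the work requires intact perineuronal nets.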